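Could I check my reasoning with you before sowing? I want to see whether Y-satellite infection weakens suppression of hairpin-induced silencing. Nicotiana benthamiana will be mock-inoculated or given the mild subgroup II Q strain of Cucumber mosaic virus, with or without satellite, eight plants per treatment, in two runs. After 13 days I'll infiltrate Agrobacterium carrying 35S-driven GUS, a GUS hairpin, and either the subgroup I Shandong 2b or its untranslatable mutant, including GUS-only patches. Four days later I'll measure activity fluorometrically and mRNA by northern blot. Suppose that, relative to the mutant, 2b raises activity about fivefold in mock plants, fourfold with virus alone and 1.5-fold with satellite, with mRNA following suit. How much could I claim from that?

Each ratio compares functional 2b with its mutant under the same infection, so the key contrast is fourfold with virus alone against 1.5-fold with satellite. Since mRNA follows activity, the difference lies in transcript accumulation, as you'd expect for silencing.

I do wonder about Q's own 2b, which could lift the mutant baseline and leave less room for rescue. But virus alone only takes you from fivefold to fourfold, so that contribution looks small. To explain 1.5-fold, the satellite would have to make the helper's suppression much stronger, whereas satellites usually reduce helper accumulation. Both infected groups carry the same helper, and your GUS-only patches will show how much silencing remains in each, so I wouldn't change the design.

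If the pattern holds across plants in both runs, you can claim that Y-satellite infection substantially weakens Shandong 2b's suppression of hairpin-induced silencing, well beyond any effect of the helper alone. The mechanism would remain open, but that answers your question, so go ahead and sow.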